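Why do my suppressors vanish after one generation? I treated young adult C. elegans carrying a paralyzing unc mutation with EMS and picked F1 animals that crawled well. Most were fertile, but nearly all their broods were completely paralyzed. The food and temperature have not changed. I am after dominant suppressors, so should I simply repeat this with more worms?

EMS lesions often become mutations only several cell divisions after exposure. With adult parents, that can happen inside the F1 embryo, so your crawlers were probably mosaics with suppressed bodies and unchanged germlines. Scaling up would mostly collect more of them.

Repeat with synchronized larvae at about L2, timing the first molt in your own strain. Mutations can then become fixed in the parent's dividing germline. The same delay usually limits jackpots to a few siblings. Use many plates, count one line per plate, and confirm crawling in each candidate's F2.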